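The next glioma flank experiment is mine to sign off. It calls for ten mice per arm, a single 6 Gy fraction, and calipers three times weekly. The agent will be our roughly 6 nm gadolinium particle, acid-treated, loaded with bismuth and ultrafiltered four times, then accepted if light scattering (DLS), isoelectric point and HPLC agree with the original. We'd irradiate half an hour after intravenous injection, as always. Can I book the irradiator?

That half hour belongs to the particle before processing, and its size sits where elimination changes from fast to slow. On such a steep part of a curve, "the same within instrument resolution" can hide very different behavior.

The kidneys' transition is at about 6–8 nm. Four ultrafiltrations probably lose some of the smallest particles, which contribute least to a DLS signal. I'd therefore expect any error to be toward longer circulation, with the beam arriving while normal tissue is still full of sensitizer. Good tumor uptake wouldn't reassure me, because that can peak while blood levels are high.

I won't book yet. Agreement on those three tests doesn't mean the mouse handles the particles alike. First comes Taylor dispersion analysis of both, to look for the 1–2 nm that DLS can miss. Then, regardless, I need treatment-dose time courses for both: 30 minutes, 1, 4 and 24 hours, and 7 days, with three mice or more each. I'll add points if clearance falls in a gap, and book for when blood and adjacent muscle have emptied but the tumor hasn't.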